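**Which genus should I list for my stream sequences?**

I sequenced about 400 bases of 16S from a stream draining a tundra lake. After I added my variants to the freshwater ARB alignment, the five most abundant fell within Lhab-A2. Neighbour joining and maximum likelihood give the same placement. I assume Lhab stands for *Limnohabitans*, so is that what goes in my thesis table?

You could end up listing *Polaromonas* relatives as *Limnohabitans*, because Lhab-A2 appears to include both. Your two trees share one alignment, and minor errors in it can mislead both when genera are this similar.

The main remedy is to realign the references along with your variants. Export a broad selection of Lhab-A2, add near-full-length cultured representatives of all nearby genera (including *Limnohabitans*, *Polaromonas*, *Rhodoferax* and *Curvibacter*), take out the gaps and run MAFFT on everything.

Make likelihood and Bayesian trees under a model chosen from your data. Repeat using the original alignment, then with everything cropped to your 400 bases. If Lhab-A2 divides, see whether each variant stays with the same supported branch at both lengths after realignment.

Check the R-BT065 and Rho-BAL47 probe targets if your fragment spans them. The *Limnohabitans* branch has both, and the other has neither.

How often this label misleads is unknown, and habitat will not settle it. If placement wobbles or signatures disagree, write "Comamonadaceae, Lhab-A2".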